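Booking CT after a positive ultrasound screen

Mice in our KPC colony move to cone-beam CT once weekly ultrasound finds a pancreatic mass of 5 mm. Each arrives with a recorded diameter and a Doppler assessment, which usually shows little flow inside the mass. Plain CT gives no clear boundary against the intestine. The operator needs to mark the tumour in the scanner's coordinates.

Most people reach for intravenous iohexol, but it clears within minutes and leaves these tumours unenhanced.

1. Give Fenestra LC intravenously at the supplier's dose, because this liver agent slowly accumulates even in poorly perfused KPC tumours.
2. Book CT for 24 hours later, since early images mostly show vessels.
3. Mark the whole patchy mass, because only parts become as bright as liver.
4. Look before redosing, as enhancement can last six days or more.
5. Compare your first cases with ultrasound, because the supporting evidence is sparse.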